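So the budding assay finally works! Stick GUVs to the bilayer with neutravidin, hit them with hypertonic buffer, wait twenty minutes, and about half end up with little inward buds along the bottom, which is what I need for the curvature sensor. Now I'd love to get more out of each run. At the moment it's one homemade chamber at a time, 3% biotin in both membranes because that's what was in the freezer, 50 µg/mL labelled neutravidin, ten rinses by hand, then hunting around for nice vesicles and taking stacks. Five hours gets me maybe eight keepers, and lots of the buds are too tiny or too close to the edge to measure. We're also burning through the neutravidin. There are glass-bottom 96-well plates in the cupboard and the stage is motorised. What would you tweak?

I'd lower the biotin first, to about 1% in both membranes. Your buds most likely start as water pockets forced into the contact by the shock, and dense bonds keep those small and near the rim. Fewer bonds should give larger, more central ones, though too few can let pockets merge or vesicles detach. Dilute your freezer mix with biotin-free lipid in chloroform.

Use the plate to compare 0.5, 1, 2 and 3% at your current shock, scoring measurable buds per well, then vary the shock for the winner. Check bleach recovery in one well first, because plate glass usually needs cleaning. Try 2% Hellmanex for an hour and thorough rinsing. If bilayers stay poor, use a multiwell silicone gasket on your usual coverslips.

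Try neutravidin at 10 to 20 µg/mL in 60 µL for thirty minutes, with only one part in five labelled. Rinse with a multichannel pipette, always leaving 50 µL over the bilayer. Five 200 µL exchanges dilute free protein about 3,000-fold.

Before the shock, run a low-magnification tile scan and save the positions of good vesicles. Stagger the shocks so each well is imaged at twenty minutes, and take short stacks covering just the bottom few micrometres. Keep one higher-biotin well if your sensor needs the tightly curved end of the range.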